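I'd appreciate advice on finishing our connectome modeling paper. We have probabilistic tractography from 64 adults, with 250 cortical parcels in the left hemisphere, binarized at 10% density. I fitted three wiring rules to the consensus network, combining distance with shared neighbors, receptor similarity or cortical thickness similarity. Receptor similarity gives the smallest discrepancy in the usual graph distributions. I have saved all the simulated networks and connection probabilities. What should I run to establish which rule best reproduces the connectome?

Make long-range accuracy your priority. Your ranking presumably uses max(KS), the worst cumulative distribution mismatch among degree, clustering, betweenness and edge length. That number chiefly reflects short-range structure, because disturbing short edges changes clustering. Disturbing long edges changes it less while doing more to relocate hubs. Your winner could have over nine tenths of the real long connections missing.

1. Start by learning what the score detects in your consensus network. Replace edges progressively with unconnected pairs of similar length, never moving an edge twice. Use ascending, descending and random length order, with about 30 repeats each. Plot the average of each KS component and the degree correlation against the fraction moved. The rewiring evidence is thin, so rely on your own curves for magnitudes.

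2. Build the paper's main table. For every candidate, give the Spearman correlation with empirical parcel degrees and the recovery, defined as shared edges over empirical edges. Report recovery separately below 30 mm, between 30 and 90 mm, and beyond 90 mm, alongside the share of generated edges that are false. Pooling the bands lets short edges hide long-range failure.

3. Fit two controls, one using distance alone and one using similarity between spatially smoothed random maps. If random maps match receptors, the fit does not support a receptor mechanism.

4. Compare your adults with one another using the same 250 parcels and 10% density. A convincing rule should enter their range on both max(KS) and degree correlation. Values borrowed from another parcellation will mislead you.

5. Test the saved probabilities in 10 mm distance windows. Ask whether top-quartile pairs are connected more often than all pairs in that window, especially beyond 60 mm. If they are not, change the rule, since rescoring the saved networks is unlikely to recover hub locations.

If all three rules fail at long range, report that they match distributions but leave the hub layout unexplained.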